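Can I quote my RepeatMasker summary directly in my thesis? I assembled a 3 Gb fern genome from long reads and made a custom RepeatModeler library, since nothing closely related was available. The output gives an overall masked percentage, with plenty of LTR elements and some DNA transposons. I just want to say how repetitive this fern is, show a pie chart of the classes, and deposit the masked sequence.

Quoting it now could seriously understate repeat content and leave a whole slice out of your pie. Long satellites often evade both library discovery and RepeatMasker's short-unit search. Make a copy with interspersed repeats hardmasked, then run Tandem Repeats Finder to see what your fern gains. Count every base covered by either program once, divide by assembly length, and softmask those same bases in the assembly you deposit. Also try HiTE and show class ranges, as two pipelines can find equal amounts of interspersed sequence while naming it quite differently.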